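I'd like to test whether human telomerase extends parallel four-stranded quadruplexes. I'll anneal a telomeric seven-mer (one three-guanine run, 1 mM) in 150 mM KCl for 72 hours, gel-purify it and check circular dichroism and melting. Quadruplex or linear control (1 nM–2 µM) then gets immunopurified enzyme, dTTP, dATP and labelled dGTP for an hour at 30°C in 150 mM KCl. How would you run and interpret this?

The main alternative to exclude is that telomerase extends strands released from the quadruplex, since these would barely reassemble at assay concentrations. However, parallel four-stranded quadruplexes dissociate very slowly in 150 mM potassium at 30°C, typically over many hours or longer. If a few percent escaped, the quadruplex would need roughly tens of times more DNA to match the linear primer's activity. Leakage could explain a weak signal, but hardly comparable activity at subsaturating concentrations.

Your linear control could in principle assemble too, but four-strand association is negligible in an hour at 2 µM or below. Just heat and dilute it in potassium-free buffer beforehand.

I'd run it as planned, keeping potassium present throughout quadruplex purification and expressing both titrations in strand concentration. Confirm the parallel spectrum, with a peak near 260 nm and a trough near 240 nm. Because melting curves don't directly give lifetimes, measure free strand on a native gel after a mock hour with trace-labelled quadruplex, then assay that amount of linear primer alongside. Include no-primer and RNase-treated controls, and compare apparent Km and maximal activity.

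I expect a repeat ladder well above what free strand explains. That would show that telomerase accepts and extends the parallel quadruplex, presumably opening its 3′ end to pair with the template.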